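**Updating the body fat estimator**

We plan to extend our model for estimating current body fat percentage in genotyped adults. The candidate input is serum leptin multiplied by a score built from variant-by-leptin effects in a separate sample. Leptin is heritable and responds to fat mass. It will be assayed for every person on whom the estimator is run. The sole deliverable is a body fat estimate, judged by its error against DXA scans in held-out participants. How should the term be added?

Use measured leptin in the product. Such a product misleads when it is read as evidence of which trait modifies which: if fat modifies genetic effects on leptin, the product carries fat itself. That question would call for leptin's polygenic score. Our estimator makes no claim about direction, and any information about fat in an available assay is useful.

1. Keep score discovery, model training and evaluation samples separate, with relatives grouped together, so that accuracy is not inflated.
2. Fit a baseline containing the existing inputs, leptin, and the additive and interaction scores, so that the product gets no credit for main effects.
3. Add interaction score × measured leptin. Substituting a genetic score for leptin would discard information that we will have at every use.
4. Fix transformations and scaling in the training data, so that the evaluation mirrors routine use.
5. Compare the two models' root mean squared errors against held-out DXA values, since accuracy is the goal. Keep the measured-leptin product if it lowers the error.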